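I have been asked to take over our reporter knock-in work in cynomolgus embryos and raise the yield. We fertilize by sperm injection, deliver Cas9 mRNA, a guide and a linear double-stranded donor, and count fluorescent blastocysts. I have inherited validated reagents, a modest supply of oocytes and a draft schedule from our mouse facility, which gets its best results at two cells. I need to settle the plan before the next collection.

What stands out is that the schedule comes from mice and my embryos do not. The 2-cell advantage does not seem to carry over to cynomolgus. Waiting for four cells, nearer their genome activation, is likely to be worse still. So I will look for two pronuclei from about six hours after sperm injection, then put 1–3 pl into each zygote.

My mix needs Cas9 mRNA and donor (roughly 800-base arms) at 100 ng/µl each, with sgRNA at 50 ng/µl. I will seek extra yield by briefly suppressing microhomology-mediated end joining, which competes for the break. That means adding CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each.

How will I know it helped? I will split at least three collections between POLQ and control guides, verify knockdown by quantitative RT-PCR, count positive blastocysts per injected embryo and sequence both junctions.

The evidence on stage is narrow and the cause untested. I would inject later only if that beat zygotes injected alongside.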